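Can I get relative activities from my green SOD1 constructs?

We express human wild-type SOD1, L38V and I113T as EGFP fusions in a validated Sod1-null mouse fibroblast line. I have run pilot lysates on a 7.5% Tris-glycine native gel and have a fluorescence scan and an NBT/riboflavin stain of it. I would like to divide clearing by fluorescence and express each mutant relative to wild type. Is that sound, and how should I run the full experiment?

Clear bands form where a dismutase removes the superoxide that would otherwise turn NBT dark, while fluorescence marks only tagged protein. In ordinary mouse cells, endogenous SOD1 runs so close to SOD1-EGFP on these gels that its clearing gets credited to the fusion, and tdTomato is the better tag. Your fibroblasts are Sod1-null, so there is no host SOD1 to contribute. Keep EGFP and go ahead with your ratio.

1. Transfect your three constructs, and include the usual untransfected dish and an inactive fusion such as G85R. If you add treatments, pool and replate each construct's cells six hours after transfection. Treating wild-type transfectants with 0.5 µM CuATSM gives a positive control for increased activity.
2. Harvest after roughly 48 hours in cold 100 mM Tris, pH 7.5, with 0.1% Triton X-100 and protease inhibitors. Spin out the debris.
3. Load native samples onto a 4.5% stack over a 7.5% resolving gel, each at pH 8.8. Keep the tank at 4°C and run at 60 V for 30 minutes, followed by 125 V for 2.5 hours.
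4. Capture the EGFP signal, develop the same gel with NBT/riboflavin and superimpose the pictures.
5. Make sure the negative controls are blank at the fusion positions in the stain. Dilute a lysate serially and work where both readouts are proportional to loading.
6. Locate the fusion monomers, dimers and oligomers. Some mutants are largely monomeric, so a box around the dimer may leave out most of the protein.
7. For a consistent set of species, calculate background-subtracted clearing divided by fluorescence. Divide each result by the wild-type value from that gel, and list the dimer fractions alongside.

These numbers give activity per soluble fusion. A low value could reflect poor copper loading, so it does not by itself show that a mutant is an intrinsically worse catalyst.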